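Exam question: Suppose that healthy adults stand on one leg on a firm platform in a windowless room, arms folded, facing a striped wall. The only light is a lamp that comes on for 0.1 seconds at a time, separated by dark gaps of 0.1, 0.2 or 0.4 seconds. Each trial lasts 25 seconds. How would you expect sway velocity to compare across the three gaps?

Model answer: The manipulated variable sets two properties at once. In such designs a steady trend is not assured, because their effects may offset each other.

Longer gaps raise the dark fraction from 50% to 67% to 80%, but lower the flash rate from 5 to 3.3 to 2 Hz. Predicting from darkness alone may overstate the differences.

Strobe goggles with similar timing do not deliver an ordered dose. Healthy sway plateaus by about 50% occlusion, and in chronic ankle instability the faster setting is possibly worse. The mechanism is unsettled, and a lamp may behave differently.

I would therefore tentatively expect all three gaps to raise sway similarly above steady lighting. To check, I would treat them as categories, counterbalance them, and include continuous light and eyes closed. Varying the dark fraction at one flash rate, and then the reverse, should separate the two influences.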